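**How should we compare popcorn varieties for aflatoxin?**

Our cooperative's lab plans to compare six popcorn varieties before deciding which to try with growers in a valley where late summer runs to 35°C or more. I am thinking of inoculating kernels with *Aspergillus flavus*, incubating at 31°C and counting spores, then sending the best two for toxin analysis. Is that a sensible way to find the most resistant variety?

**Best answer:** Test at 35°C as well, and analyze toxin in every flask. Maize that looks resistant at 31°C can accumulate tens of times more aflatoxin at 35°C, ending up level with a susceptible landrace. Its sporulation stays low throughout, so neither your temperature nor your spore counts would reveal the failure.

1. Select intact living kernels of each variety and a known susceptible check. Include a susceptible landrace if possible, because a failing variety can still look somewhat better than a very susceptible hybrid.
2. Bring the kernels to 25% moisture. Using your lab's containment procedures, inoculate with a local toxigenic isolate at about 350,000 spores per gram.
3. Incubate three 10 g flasks per entry at 31°C and three at 35°C for five days.
4. Measure aflatoxin B1. Compare each variety's hot result with its own cooler result and with the hot check.
5. Test your finalists separately at 31°C, with intact kernels beside kernels cut over the embryo, about 1 mm deep and 2 mm long. This leaves them alive but can wipe out a roughly tenfold advantage. It exposes a hidden weakness, though it may or may not predict insect or handling damage.

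Is this sure to find a variety that stays clean for your growers? No. The loss in heat is known in mature kernels of one Tabloncillo accession, with one isolate, at a constant 35°C. Whether popcorn behaves likewise is an open question, which your paired flasks will answer for your varieties and isolate. It also remains unproven that winners of a hot assay do better in fields or bins, so measure toxin in the growers' trial harvests too.

Take into those trials the varieties that stay low at 35°C while the check stays high, and don't count on any that jump toward the check.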